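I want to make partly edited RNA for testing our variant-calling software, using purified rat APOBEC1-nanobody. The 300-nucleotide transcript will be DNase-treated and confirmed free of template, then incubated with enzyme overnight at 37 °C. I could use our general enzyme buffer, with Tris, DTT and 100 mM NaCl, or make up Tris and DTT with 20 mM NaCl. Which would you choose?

Leftover template masking the edits would be most people's concern, but your DNase treatment and check dispose of it. I'd look at the ingredient that comes in bulk simply because the recipe always includes it. When something outnumbers the working molecules so heavily, interactions too slight to matter individually can change their behaviour. The detergent CHAPS, included to keep a protein soluble, probably does this when the protein melts well below its detergent-free melting temperature.

Your bulk ingredient is sodium chloride, which may screen the attraction between enzyme and RNA, though that is untested. With the general buffer, you could end up with nearly unedited material and blame the software for missing variants.

Choose the second buffer. This fusion can reach about 25% editing overnight in low salt and yet show none by Sanger sequencing at just 75 mM NaCl. Cooling to 25 °C can do the same, which is why cold saline is used to pause it reversibly during targeting. Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C, keeping total NaCl near 20 mM after counting the protein stock. Experience elsewhere is mixed, so sequence small reactions at 20, 50, 75 and 150 mM before making the full batch.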